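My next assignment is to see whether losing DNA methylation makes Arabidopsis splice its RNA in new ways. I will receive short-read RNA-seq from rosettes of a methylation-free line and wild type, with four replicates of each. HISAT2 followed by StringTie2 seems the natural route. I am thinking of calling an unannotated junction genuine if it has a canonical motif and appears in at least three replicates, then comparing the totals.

A junction enters my data whenever HISAT2 splits a read, and it makes false splits between nearby similar repeats. The suspect share is several times higher in methylation-free plants, possibly because of transposon RNA. Library preparation skews it too, by five- to eightfold between rRNA-depleted and poly(A) human cortex. My rule would not protect me, since these junctions can have canonical motifs, replicate well and even be annotated.

So all eight alignments go through EASTR before StringTie2. It checks whether the 100-base windows around the two splice sites match, counts copies of that sequence in the genome, and discards alignments at suspect junctions. I can expect a few percent fewer unannotated introns and the loss of up to a few dozen reference transcripts per assembly. I will keep the flagged list in case a real junction is on it.

Then I will apply my ordinary checks, report the flagged fraction for each genotype and recount distinct junctions. Active repeats alone do not amount to new splicing, so I will credit the mutant only with the excess that survives filtering.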